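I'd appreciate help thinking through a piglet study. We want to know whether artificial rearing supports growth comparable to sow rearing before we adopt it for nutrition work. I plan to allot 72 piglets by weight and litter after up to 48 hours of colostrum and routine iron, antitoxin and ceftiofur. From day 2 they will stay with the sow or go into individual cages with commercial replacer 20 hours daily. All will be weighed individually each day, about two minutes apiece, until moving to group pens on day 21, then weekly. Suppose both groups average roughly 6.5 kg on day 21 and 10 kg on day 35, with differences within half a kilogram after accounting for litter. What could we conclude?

The comparison depends on whether the sow-reared piglets are a fair benchmark. Daily weighing looks as though it should cancel, but only in that group can it disturb a sow and interrupt nursing, which could flatter artificial rearing. To hide a half-kilogram deficit, it would have to cost about 25 g daily, roughly a tenth of their gain. That is unlikely from brief handling when piglets nurse about hourly, and 6.5 kg at day 21 is normal sow-reared growth. Removing littermates to cages should, if anything, leave the others better fed.

Gut fill need not cancel either, since caged piglets have a four-hour feeding gap and may drink larger meals. I would roughly estimate that difference at 100 to 200 g, enough to blur a small gap but not to conceal poor growth. Weigh at a consistent point in the feeding cycle. Agreement at day 35, after two weeks in group pens and presumably on the same feed, also argues against a day 21 match produced by stomach contents.

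You could conclude that your artificial rearing system supports body-weight growth comparable to sow rearing through day 21, with no evident penalty by day 35. Report the litter-adjusted confidence interval against your acceptable margin, remembering that half a kilogram is about 8% of day 21 weight. The result applies to the whole package of replacer, housing and early care, and does not establish matching body composition or gut development. On growth grounds, it would be reasonable to adopt the system for your nutrition work.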